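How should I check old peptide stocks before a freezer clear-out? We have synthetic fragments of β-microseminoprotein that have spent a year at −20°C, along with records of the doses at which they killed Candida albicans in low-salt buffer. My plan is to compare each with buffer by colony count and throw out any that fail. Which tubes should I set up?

Set up four: buffer, EDTA alone, peptide alone, and peptide with equimolar EDTA, using the dose and pH that worked before. The parent protein can look inactive without added calcium yet kill with EDTA, and its peptides can lose activity in the freezer and regain it with EDTA. The peptide evidence is thin and trace metal is only a possible cause, so check each stock and don't count on full recovery. If EDTA alone kills, repeat with less. Keep stocks that kill only in the mixture, labeled as needing EDTA.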